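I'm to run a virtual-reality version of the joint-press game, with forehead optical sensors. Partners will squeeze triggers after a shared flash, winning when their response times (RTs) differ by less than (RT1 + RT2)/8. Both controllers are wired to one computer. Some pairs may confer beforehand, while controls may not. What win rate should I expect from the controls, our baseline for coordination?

Network lag would be everyone's first thought, but one computer times both triggers. More troubling is that the tally can grow through habit alone, so a group given to that habit will look better than it is. I'm reminded of scores for antibody-coated gut bacteria, which can shift with sequencing imbalance, possibly through the filtering of rare variants, and so obscure real differences.

Controls with no agreed plan might simply squeeze at once. Speeded reactions are similar enough to win without coordination, so any controls who race could raise the baseline and make conferring seem less useful than it is.

Evidence from other labs is mixed, and my hardware differs, so I'll measure how often instructed racers win in a pilot. To discourage racing, I'll shrink the margin smoothly, using A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT beyond, with wins for raw gaps under (A1 + A2)/8. Both groups will be told that hurrying makes the game harder, and neither will see the formula or breakpoint.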